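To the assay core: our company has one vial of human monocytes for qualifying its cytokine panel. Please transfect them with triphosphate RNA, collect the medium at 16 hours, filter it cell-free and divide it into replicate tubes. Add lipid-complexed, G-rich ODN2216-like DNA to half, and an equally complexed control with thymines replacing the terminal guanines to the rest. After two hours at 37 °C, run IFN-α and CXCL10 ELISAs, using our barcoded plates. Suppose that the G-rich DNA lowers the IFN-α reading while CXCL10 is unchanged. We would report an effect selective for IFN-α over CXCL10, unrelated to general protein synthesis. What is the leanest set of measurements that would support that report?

Both cytokines are made during the 16 hours after RNA transfection. Filtration then removes the cells, fixing the amount of each protein before any DNA is added. Any loss on the filter, and any peculiarity of the single donor vial, is shared by all tubes because the medium is divided afterwards.

During the two hours at 37 °C, there are no cells to transcribe, translate, secrete or die. A difference between arms therefore cannot arise from general protein synthesis, and a translation assay, viability stain or transcript measurement would test nothing relevant. Residual proteases and tube adsorption act in both arms for the same time. Lipid and DNA load are also matched, leaving the terminal guanines, and whatever structure they confer on the complexes, as the variable.

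The complexes then travel with the sample into the ELISA wells. IFN-α could be bound to them and washed away, have an epitope covered, or be detected less efficiently because the DNA interferes with an antibody. Each route lowers the reading, and each is compatible with a selective effect on measured IFN-α. Separating them would be necessary for a mechanistic claim, but the proposed report makes none. Equally, the design says nothing about cytokine production or biological activity.

The remaining step is the readout. CXCL10 can be abundant after this stimulus, and a saturated signal would appear unchanged regardless of treatment. The ordinary standard curve and dilution into its working range settle this without another experiment. Replicate tubes supply the error for each comparison, which is the appropriate error for an effect occurring in one pool of medium.

The two planned ELISAs on replicate tubes from both arms, read within their standard curves, are sufficient. Report that G-rich DNA selectively lowers measured IFN-α relative to CXCL10 in cell-free conditioned medium. Independence from protein synthesis follows with high confidence from the design and requires no additional measurement.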